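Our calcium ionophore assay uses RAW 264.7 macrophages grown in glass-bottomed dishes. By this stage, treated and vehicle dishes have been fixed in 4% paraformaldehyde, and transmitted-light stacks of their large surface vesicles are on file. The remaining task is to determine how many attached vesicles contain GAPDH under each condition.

Every vesicle in a stained image has both formed on a cell and survived processing. Survival depends heavily on detergent: 0.01% SDS with 0.004% Triton X-100 can already remove vesicles, so conventional permeabilization can make active cells look idle.

1. Prepare PBS containing 0.0015% SDS and 0.0006% Triton. This allows internal staining while leaving many vesicles attached.
2. Treat every dish for 8 minutes at room temperature, because unequal exposure could mimic an ionophore effect.
3. Give one slow PBS wash, as shaking or direct pipetting risks further loss.
4. Use detergent-free blocking, antibody and wash solutions so that extraction does not resume.
5. Count positive vesicles larger than 0.5 µm through confocal stacks. Omit those with nuclear fragments on DAPI, which may be apoptotic bodies.
6. Report counts as "at least" values, since even this procedure can cost about half the vesicles. That estimate is rough, so check fresh transmitted-light counts against the filed stacks.
7. Examine unexpectedly bare cells by scanning electron microscopy beside a deliberately stripped sample, because detached vesicles can leave pits.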